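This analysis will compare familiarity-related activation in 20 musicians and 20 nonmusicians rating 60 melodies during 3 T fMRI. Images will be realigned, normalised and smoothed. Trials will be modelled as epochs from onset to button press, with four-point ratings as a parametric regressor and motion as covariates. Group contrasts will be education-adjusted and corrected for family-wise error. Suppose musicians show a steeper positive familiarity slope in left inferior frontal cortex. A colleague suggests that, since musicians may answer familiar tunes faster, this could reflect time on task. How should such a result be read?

The result will be read as showing that left inferior frontal activity rises more steeply with rated familiarity in musicians than in nonmusicians. Time on task is an unlikely explanation, for two reasons.

First, the model already represents it. Each trial is an epoch running from melody onset to the button press, so a longer trial predicts a larger accumulated BOLD response and a shorter trial a smaller one. A region that simply worked at a constant rate until the response would be captured by the main trial regressor, leaving little for the familiarity regressor to explain. This applies trial by trial within each participant, so it also accommodates group differences in speed.

Second, the proposed effect runs in the wrong direction. If musicians answer familiar tunes faster, they spend less time on the most highly rated trials. Any remaining tendency for more time to produce more signal would make their familiarity slope flatter or more negative, whereas the observed slope is more positive.

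We will report response times by group and rating as behavioural results and retain the planned model. The education-adjusted, family-wise-error-corrected contrast will be described as stronger familiarity-related modulation of activity during the judgement period in musicians. Because the groups are pre-existing, it will be stated as an association with musicianship.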